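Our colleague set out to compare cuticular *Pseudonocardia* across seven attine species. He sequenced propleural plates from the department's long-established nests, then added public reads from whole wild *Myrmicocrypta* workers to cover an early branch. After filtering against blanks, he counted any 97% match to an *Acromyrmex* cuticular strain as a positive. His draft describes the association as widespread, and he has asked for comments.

Neither source yet supports that conclusion. The departmental plates locate the bacterium, but captive ants can gain *Pseudonocardia* that is missing in the wild. Blank filtering cannot remove real colonists, and the persistence of native strains in *Acromyrmex* is no guarantee for other genera. The *Myrmicocrypta* reads are from wild ants, but could come from gut populations that pass the same 97% threshold.

He should recode both sets as unknown and see how much of his claim survives. To fill the gaps, he needs newly emerged workers and foragers preserved during excavation of several nests per species, with plates and guts sequenced directly and scored separately.

A species earns a positive when its field cuticles are consistently positive. If adequately sampled field cuticles are negative, he should score absence for that population and body site, and describe the departmental positive as probable laboratory acquisition. Assuming reliable detection, n independent colonies, all negative, put the 95% upper prevalence limit at 1 − 0.05^(1/n). Acquisition rates remain unknown, so resampling the new colonies after rearing would be worthwhile.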